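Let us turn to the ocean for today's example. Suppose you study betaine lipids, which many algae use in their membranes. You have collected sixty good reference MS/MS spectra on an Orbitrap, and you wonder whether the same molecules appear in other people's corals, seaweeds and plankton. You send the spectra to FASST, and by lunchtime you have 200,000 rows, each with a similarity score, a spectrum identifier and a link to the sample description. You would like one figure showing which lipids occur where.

You will be tempted to filter that score and start counting. But the search compared simplified spectra, and the peaks it left out may be the very ones that argue against a match. When a few common fragments dominate, you could lose nine hits in ten on returning to the originals. Evidence for that size is limited, so find your own figure. Browsing mirror plots will not remove errors by the thousand.

First, regard each row as a candidate, and use its universal spectrum identifier to pull the original scan from a resolver. If you cannot get it, put the row aside.

Second, and this matters most, score every candidate again with no peaks removed. Scale both spectra the same way, and pair peaks within 0.02 Da, using each only once. The cosine is Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are intensities. The top includes just the pairs. The bottom includes everything, and that is how unexplained peaks pull the score down.

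Third, require more than 0.7 and at least three matched ions. Tune those limits on borderline mirror plots, and examine sparse spectra, such as sodium adducts, yourself.

Fourth, write down the surviving fraction for each reference. It may vary widely, so one correction factor will not do.

Fifth, search your references against established libraries at those thresholds, skipping putative entries. Sort the matches into same compound, equivalent ion, isomer and different structure. Report the share of retained hits whose reference matches either of the last two. That is a floor on ambiguity and not a false discovery rate, since libraries hold only known structures.

Sixth, bring in the sample descriptions and plot, stating whether you counted scans or samples. Compare the picture before and after rescoring, and see whether it follows instrument type.

Remember that a noisy spectrum of a real lipid can fail, so a blank does not prove absence. Survivors stay putative until you confirm them against standards under identical conditions.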